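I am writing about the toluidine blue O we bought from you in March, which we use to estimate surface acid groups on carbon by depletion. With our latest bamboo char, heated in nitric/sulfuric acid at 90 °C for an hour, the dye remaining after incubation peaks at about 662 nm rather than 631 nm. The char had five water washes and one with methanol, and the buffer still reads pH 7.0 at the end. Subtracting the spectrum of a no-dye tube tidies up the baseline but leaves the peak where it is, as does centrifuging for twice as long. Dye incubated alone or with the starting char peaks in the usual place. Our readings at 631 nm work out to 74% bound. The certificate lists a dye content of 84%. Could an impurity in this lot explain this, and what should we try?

An impurity is unlikely, because the same lot behaves normally alone and with your starting char. A dye content of 84% is ordinary, with the balance typically mostly salts and moisture. More likely, the hot acid produced soluble, oxidized carbon fragments that bind the dye and shift its peak. These can keep leaching after water and methanol washes and would survive centrifugation, and blank subtraction cannot undo their effect. Please set aside the 74%, since dissolved dye is probably being counted as bound. Reading at 662 nm is no fix, because free and complexed dye may absorb differently.

To check, add fresh dye to supernatant from a no-dye tube and scan it. A prompt shift toward 662 nm implicates leachate. Then add an equal volume of ethanol and compare with dye in the same mixture. Restoration of the normal spectrum supports complexation, while a persistent or slowly developing change could mean reaction with residual nitrogen oxides, so try a nitrite strip.

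For either cause, wash the char with 0.1 M sodium bicarbonate or 0.01 M NaOH until the washes are colorless, then with dilute HCl, water and buffer. Wash your comparison chars likewise, and repeat the assay once dye added to an overnight extract matches the control in peak position and height.

If leaching persists, shorten or cool the oxidation, for example to 60 °C for no more than 30 minutes, and recheck the spectrum. Alternatively, measure bound dye directly by rinsing the pellet and extracting it with 50% acetic acid, using matched standards and checking recovery.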